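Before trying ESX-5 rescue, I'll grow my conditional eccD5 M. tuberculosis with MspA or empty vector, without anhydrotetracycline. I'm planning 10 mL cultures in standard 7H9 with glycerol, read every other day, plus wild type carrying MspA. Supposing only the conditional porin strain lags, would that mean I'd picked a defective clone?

Best answer: That would be your only strain with both an extra way in and an engineered version of an essential system. Artificial regulation needn't reproduce native activity even when switched on, and a slight deficit can matter once more of the medium gets inside. Here MspA probably admits metals that cells with imperfect ESX-5 can't deal with. You could discard a good clone and keep a faster one carrying a suppressor.

Your pattern is just what 7H9 produces: this strain can lag unrepressed while wild type with MspA grows normally. Copper and zinc each suffice, so removing copper alone won't cure it. Iron is tolerated.

Make the base from ingredients, omitting both copper and zinc, and repeat the comparison with matched antibiotics. You can keep the 40 mg/L ferric ammonium citrate. If the gap closes, keep the clone and test rescue in that medium.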